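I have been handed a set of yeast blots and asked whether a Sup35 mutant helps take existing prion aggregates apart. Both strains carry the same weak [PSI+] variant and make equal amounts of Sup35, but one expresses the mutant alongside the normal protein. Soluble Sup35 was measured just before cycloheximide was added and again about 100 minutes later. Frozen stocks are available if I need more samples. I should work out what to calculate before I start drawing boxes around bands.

These bands reflect release minus capture, because aggregates keep taking up monomer after translation stops. In a weak variant, soluble protein normally falls, so extra release might only flatten that fall. Looking for a rise could make me miss it.

I will calculate R = soluble after / soluble before for each culture and compare the mutant with wild type, not with 1. I also need parallel cultures given cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. I will infer enhanced disassembly only if the mutant's R is higher and guanidine restores its decline, both with statistical support.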